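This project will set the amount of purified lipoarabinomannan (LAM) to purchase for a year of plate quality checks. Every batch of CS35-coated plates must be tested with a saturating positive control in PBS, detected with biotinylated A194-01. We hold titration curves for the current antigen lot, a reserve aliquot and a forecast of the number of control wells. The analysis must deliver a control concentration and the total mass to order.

We will titrate deacylated LAM before fixing the order, and budget on that form if its advantage is confirmed. Existing curves could overstate the concentration needed roughly eight- to tenfold, probably because succinate and other esters keep antibodies off many arabinan termini.

Part of the reserve will be mixed 1:1 with 0.5 N NaOH, incubated at 37 °C for two hours in the first instance, neutralized and desalted. A comparator will undergo the same steps with preneutralized reagent. Concentrations will be assigned from recovered carbohydrate.

Twofold series will begin at 12.5 ng/mL and be extended until both show a baseline and plateau. We will fit logistic curves and report the native-to-deacylated EC50 ratio, since the supporting evidence is narrow and our lot may differ. A ratio near one will prompt checks of recovery and ester removal.

The order will be calculated as saturating concentration × well volume × number of wells ÷ fractional recovery.

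This control will serve only antibody-coated plates, where losing the anchor's lipids brings no net disadvantage. Direct coating will still require native LAM, and clinical calibration is outside this plan.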